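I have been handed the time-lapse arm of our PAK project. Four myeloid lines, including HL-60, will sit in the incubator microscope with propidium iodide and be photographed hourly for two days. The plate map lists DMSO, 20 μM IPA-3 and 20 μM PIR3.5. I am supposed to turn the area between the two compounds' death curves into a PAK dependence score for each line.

That area misleads if PIR3.5 has toxicity of its own, and in HL-60 it can far outkill IPA-3. I will first compare its curve with DMSO in each line. Wherever it kills substantially, I will report that, abandon the score and leave the mechanism to an unrelated PAK inhibitor and depletion.

Equal dosing may also load these lines unequally. I will fix the seeding density and run unstained sister wells through a cytometer at one hour (405 nm excitation, 450 nm emission), dividing IPA-3's added fluorescence by cell diameter cubed.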